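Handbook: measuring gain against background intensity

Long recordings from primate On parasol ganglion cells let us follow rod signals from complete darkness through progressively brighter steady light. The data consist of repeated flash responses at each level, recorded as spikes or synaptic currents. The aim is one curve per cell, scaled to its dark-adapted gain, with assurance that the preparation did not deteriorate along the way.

The dark-adapted value anchoring this curve may be unrepeatable once a background has been shown. Nonlinear suppression keeps it slightly below maximum, and exposure apparently lessens that suppression even with trivial bleaching. Recovery time remains uncertain.

1. Start with unexposed retina giving about 4–5 spikes to 0.001–0.002 isomerizations per rod (R*/rod), which confirms sensitivity.
2. Gather all dark data first, because later values can run high and obscure deterioration. Vary flash strength, since gain depends on it.
3. Establish a reference near 0.05 R*/rod/s straight away, because suppression is relieved there. Verify proportional responses.
4. Revisit it after each background with an unchanged flash, so blocks are comparable. Reject stretches with sustained shifts beyond trial-to-trial uncertainty.
5. Use 10 ms flashes at 1 Hz, matching test response sizes to avoid saturation.
6. Divide baseline-subtracted responses by flash strength and wait for this gain to stabilize, since maintained firing settles more slowly.
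7. Report gain against both the reference and initial darkness, specifying the dark flash so others can compare.
8. Estimate the half-gain background I0 from G = Gmax/(1 + I/I0), where I is intensity. Let Gmax float, because gain peaks in dim light.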